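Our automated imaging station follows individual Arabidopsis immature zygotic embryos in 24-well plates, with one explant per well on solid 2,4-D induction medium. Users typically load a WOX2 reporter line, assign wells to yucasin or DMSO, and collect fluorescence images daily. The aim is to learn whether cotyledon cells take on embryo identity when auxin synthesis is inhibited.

1. Keep newly dissected embryos on induction medium without yucasin for one day. Immediate exposure can kill them all, although the evidence comes from only one laboratory.
2. Then load both treatment and solvent wells, so that handling matches. New reporter signal is still about five days away.
3. Check growth and colour alongside fluorescence, because a dead explant also lacks new signal, however healthy the control wells look.
4. Mark negative wells as inconclusive unless survival is confirmed. If they were loaded at dissection, repeat from step 1.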